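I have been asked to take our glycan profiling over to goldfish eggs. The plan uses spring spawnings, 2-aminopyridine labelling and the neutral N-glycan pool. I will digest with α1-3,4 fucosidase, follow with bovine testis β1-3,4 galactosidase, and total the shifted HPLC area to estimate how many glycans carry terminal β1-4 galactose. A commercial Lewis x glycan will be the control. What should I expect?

I would be equating a structure with a single sign of it, in material whose variants I don't know. When a variant fails to give the sign, it vanishes from the total. Peptide researchers meet this with β-sheet fibrils that lack the standard X-ray reflection, possibly because of how they pack, and need infrared spectra to see that the sheets are there.

My sign is a peak shift. I expect the control to move, but it cannot speak for unusual antennae. If goldfish have resistant ones, my estimate will be low.

There is a specific reason to suspect this. In zebrafish, a relative, egg glycans can end in Galβ1-4Gal, which defeats the bovine galactosidase and blocks the fucosidase as well. I don't know that goldfish share it, so I can't predict the size of any shortfall. I'll get LC-MS compositions and flag hexoses beyond three core mannoses and one galactose per antenna. If caps are present, MS/MS should show a Hex2HexNAc1dHex1 antenna fragment, whose linkage I would then check against authentic standards. Meanwhile, peaks that survive both enzymes stay "resistant, unresolved".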